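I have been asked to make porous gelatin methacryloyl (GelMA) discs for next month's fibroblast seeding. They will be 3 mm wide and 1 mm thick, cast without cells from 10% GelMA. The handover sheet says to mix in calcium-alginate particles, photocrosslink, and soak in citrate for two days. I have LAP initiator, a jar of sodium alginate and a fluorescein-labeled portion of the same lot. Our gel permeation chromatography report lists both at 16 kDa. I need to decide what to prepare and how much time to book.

A hasty plan would get the schedule wrong by adding days of alginate pretreatment that this jar does not need. That treatment matters when the chains are long. Citrate only takes away calcium, and chains of around 170 kDa, found even in low-viscosity grades, can stay behind, probably held by the GelMA network. I would shorten such a stock to about 16 kDa by stirring it in water at 80 °C for three days.

But our report already says 16 kDa. My discs are also thin and contain no cells, so I can follow the handover sheet as written.

1. I will dissolve the alginate at 20 mg/mL and gel it in 13 mg/mL calcium chloride.
2. I will blend it for 30 seconds, centrifuge gently for five minutes and pour off the supernatant.
3. For each gram of dry GelMA, I will stir 16 g of wet particles into the 10% w/v solution containing LAP.
4. I will cast at 1 mm, chill at 5 °C for 15 minutes, and cure for ten minutes at 365 nm and 10 mW/cm².
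5. I will soak the discs for 48 hours at 37 °C in phosphate-buffered saline with 55 mM sodium citrate, then rinse the citrate away before anyone seeds them.

Clearance has only been judged by qualitative imaging, and labs have had mixed results, so I will cast a few discs with the labeled portion and image their centers before and after the soak. If they still glow, I will extend it. A dark center will be enough for this job, although it cannot exclude traces.

I expect the discs to be more than ten times softer than solid GelMA, which says little about removal. Whether the pores connect needs its own test. I will book one day for casting and two for leaching, and use the alginate as supplied.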